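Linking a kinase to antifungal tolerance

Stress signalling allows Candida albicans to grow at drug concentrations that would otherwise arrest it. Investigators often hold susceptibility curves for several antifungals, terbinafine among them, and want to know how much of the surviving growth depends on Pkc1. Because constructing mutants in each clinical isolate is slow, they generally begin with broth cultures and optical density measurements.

The usual approach is to combine the most selective inhibitor available, cercosporamide, with every drug. Its flaw is that selectivity says nothing about compatibility. Cercosporamide enhances micafungin, fluconazole and fenpropimorph, yet can fail with terbinafine, although the last three all disrupt ergosterol production. It reportedly even protects mutants that are hypersensitive to terbinafine.

Pair terbinafine with staurosporine instead. Determine the largest dose that alone permits about 90% of growth, and run the antifungal gradient in its presence and absence. After 48 hours at 30°C, express each blank-corrected OD600 as a fraction of its matching antifungal-free control. A fall in the concentration needed for 80% inhibition implicates Pkc1, subject to genetic confirmation, since staurosporine also blocks other kinases.

Validate each combination before believing a negative. Enhancement of a known partner shows only that the inhibitor is active. Better growth at inhibitory levels of the test drug, or rescue of a hypersensitive strain, exposes interference. These checks matter especially in other media or species, because the evidence behind this recommendation is narrow.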